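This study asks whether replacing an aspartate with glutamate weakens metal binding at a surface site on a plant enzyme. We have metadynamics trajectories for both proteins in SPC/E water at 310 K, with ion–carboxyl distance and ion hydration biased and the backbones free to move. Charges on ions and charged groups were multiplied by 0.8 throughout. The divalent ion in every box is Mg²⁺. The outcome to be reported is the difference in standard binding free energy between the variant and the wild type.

A common scaling factor becomes a concern when Mg²⁺ is ranked against Ca²⁺, because 0.8 can underbind calcium to carboxylates and create an apparent magnesium preference. Here both sides of the comparison contain Mg²⁺, whose carboxylate binding is described acceptably at 0.8. We will therefore keep that factor and analyze the existing trajectories.

1. We will reweight each run to obtain the bound and unbound populations, Pb and Pu, counting ion–carboxyl carbon distances below 0.4 nm as bound.

2. We will calculate ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex), where Vu is the accessible unbound volume and each γ is an activity coefficient.

3. We will subtract the wild-type value from the variant value, so that a positive difference means the substitution weakens binding.

4. We will estimate uncertainty by block averaging and repeat the calculation with slightly different cutoffs.

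A difference that clearly exceeds this variation will be reported as the predicted effect of the substitution. Anything smaller will be reported as unresolved.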